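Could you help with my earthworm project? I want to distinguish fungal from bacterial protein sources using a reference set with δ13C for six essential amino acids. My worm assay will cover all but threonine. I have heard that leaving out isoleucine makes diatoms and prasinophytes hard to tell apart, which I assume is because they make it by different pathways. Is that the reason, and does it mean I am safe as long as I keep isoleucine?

Most people would keep the shared five and trust the published separation, but the classifier gives labels even when sources overlap. Those algae do overlap without isoleucine in one culture library. It may encode a difference absent from the other amino acids, though the overlap alone demonstrates no pathway difference, and your microbes might depend on threonine instead.

Fit your references with and without threonine, subtracting each sample's mean over the panel used. Compare cross-validated fungal–bacterial errors. Assign sources if that pair stays distinct, and otherwise add threonine to the worm assay.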